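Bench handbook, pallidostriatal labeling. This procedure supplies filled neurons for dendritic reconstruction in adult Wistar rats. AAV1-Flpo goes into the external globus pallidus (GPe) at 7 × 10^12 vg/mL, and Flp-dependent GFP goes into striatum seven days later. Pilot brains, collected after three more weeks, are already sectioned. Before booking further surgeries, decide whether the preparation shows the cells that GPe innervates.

Most people first consult a wiring diagram, see the huge striatal projection to GPe, and abandon the design because AAV1 can travel backward. Projection size can badly overpredict that contamination, and this preparation appears to label mostly GPe recipients. Experience differs among labs, so test your own material.

1. Outline striosomes with mu-opioid receptor staining. GPe terminals prefer matrix about fivefold, while GPe-projecting cells have no preference.
2. Give comparison rats 5% FluoroGold at the same GPe site and allow at least four days. This shows what backward transport looks like.
3. Label GPe axons separately for the forward pattern. Require VGAT rather than VGluT1 or VGluT2, because cortical and thalamic terminals also favor matrix.
4. Compute matrix/(matrix + striosome) per animal from adjacent, equal areas inside the reporter's spread, so that coverage cannot skew the counts.
5. Check that a constitutive reporter in the same capsid reaches striosomes, because tropism could mimic the forward pattern.
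6. Accept the cells as putative recipients if their distribution departs strongly from FluoroGold's toward the terminals'.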